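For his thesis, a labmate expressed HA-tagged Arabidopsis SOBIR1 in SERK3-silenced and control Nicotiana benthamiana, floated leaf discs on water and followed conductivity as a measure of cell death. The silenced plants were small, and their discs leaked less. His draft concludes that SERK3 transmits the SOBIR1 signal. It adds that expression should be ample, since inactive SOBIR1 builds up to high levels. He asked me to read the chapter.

The argument about expression does not hold. An inactive kinase still has its partners, whereas silencing takes one away, and SOBIR1 levels fall when SERK3 is depleted. Conductivity cannot distinguish scarce receptor from blocked signalling.

I advised him to recover SOBIR1 on anti-HA beads from equal amounts of protein, roughly 40 hours after infiltration with P19. A decrease would leave his conclusion unresolved. It would not prove instability, since small plants may express transgenes badly, which he can check with SOBIR1 transcripts and an unrelated membrane protein.

The chapter most needs an experiment in unsilenced plants, where untagged BAK1-C408Y or BAK1-D416N competes with native SERK3. Wild-type BAK1 and a neutral construct provide the comparisons. He should begin with each culture at OD600 0.5 and P19 at 1, then tune the doses until SOBIR1 bands match. Alongside leakage, he should report the receptor's Pro-Q Diamond intensity over its subsequent Sypro Ruby intensity, as a percentage of the neutral control. His claim gains support if both readouts are lower with the competitors than with wild-type BAK1.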